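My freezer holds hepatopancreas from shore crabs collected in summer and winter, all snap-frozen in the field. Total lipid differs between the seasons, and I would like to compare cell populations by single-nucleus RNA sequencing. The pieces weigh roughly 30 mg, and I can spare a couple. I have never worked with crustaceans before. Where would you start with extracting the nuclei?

Most people would reach for salt-Tris buffer with Tween-20. In frozen shrimp hepatopancreas, however, thawing in buffer already frees the nuclei, and detergent can destroy them. Crab may behave similarly, though the shrimp evidence is only qualitative, so include a detergent-free pilot. Let one piece thaw in cold salt-Tris buffer, mince for a minute, pipette for another, and strain through 40 µm and then 20 µm mesh without incubating. Stain it alongside a Tween preparation, and keep whichever gives smooth, intact, free nuclei.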